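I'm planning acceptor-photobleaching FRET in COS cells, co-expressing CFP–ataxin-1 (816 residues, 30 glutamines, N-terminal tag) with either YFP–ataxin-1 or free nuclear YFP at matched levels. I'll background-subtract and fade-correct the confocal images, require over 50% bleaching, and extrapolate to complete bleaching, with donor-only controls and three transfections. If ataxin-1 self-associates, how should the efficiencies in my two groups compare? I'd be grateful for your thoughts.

Bleaching YFP brightens CFP only to the extent that the two were transferring energy, which requires separations below roughly 10 nm. Tag position therefore matters, since N-terminal fluorophores on an 816-residue protein could be held apart within a complex. To erase the difference, however, nearly all donors would have to be out of range. Ataxin-1 has a flexible N-terminal region and forms multimers, giving each donor several possible neighbours. Geometry is more likely to limit the efficiency than abolish it.

Crowding is the other consideration. Ataxin-1 concentrates in nuclear foci, so matched overall expression does not guarantee matched local acceptor density. Substantial FRET from random encounters requires acceptor concentrations approaching millimolar levels. Free YFP should fall well short, while any contribution within foci would add to the expected difference. Plotting efficiency against local prebleach YFP intensity will help in judging that contribution.

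If ataxin-1 self-associates, CFP–ataxin-1 with YFP–ataxin-1 should give clearly higher efficiency, particularly in the foci. The free YFP group should be near zero, close to the donor-only controls. The positive value may be modest and should be read as evidence of close association, rather than as a binding affinity or the fraction bound.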